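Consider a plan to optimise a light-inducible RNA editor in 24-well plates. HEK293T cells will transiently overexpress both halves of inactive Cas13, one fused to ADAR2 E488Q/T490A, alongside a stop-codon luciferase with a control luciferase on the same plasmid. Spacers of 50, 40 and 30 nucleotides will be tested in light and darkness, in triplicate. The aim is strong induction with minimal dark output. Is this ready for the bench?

Every condition contains the same abundant catalyst, presumed silent until its partner arrives. Yet losing a partner may only reduce an activity, and sheer numbers can compensate. Bacteria without T7 polymerase can make substantial protein from a high-copy plasmid designed to require it, possibly because their own polymerase transcribes the gene.

Here the missing partner is the other Cas13 half, and the remaining activity belongs to an intact deaminase. All three spacers will share its background. The experimenter could wrongly blame spontaneous reassembly, or adopt a short spacer that sacrifices induced editing for little benefit.

The screen should wait. Overexpressed hyperactive ADAR2 restores the reporter even without a guide, and the targeting guide adds only a small increment. E488Q/T490A makes both lit and dark signals higher. First measure reporter alone, the deaminase half without and with guide, and the complete system in darkness and light. Do this for wild-type and hyperactive domains at matched expression, normalising to the control luciferase. Select the best light-to-dark ratio that retains enough editing, and then run the spacer series with that variant.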